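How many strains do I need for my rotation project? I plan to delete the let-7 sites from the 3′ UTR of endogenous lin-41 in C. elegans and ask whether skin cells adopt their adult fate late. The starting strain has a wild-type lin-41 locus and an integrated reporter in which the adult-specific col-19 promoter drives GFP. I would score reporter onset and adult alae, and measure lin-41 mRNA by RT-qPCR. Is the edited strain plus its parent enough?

Yes, that pair is enough. Editing two backgrounds matters when the derepressed protein itself carries a tag. C-terminal GFP on LIN-28, for example, leaves worms looking normal while hiding the delay caused by deleting that gene's microRNA sites. Your GFP comes from a separate cell-fate reporter. Any extra LIN-41 will be native protein, so there is no fusion to mask its effects, and you can follow the ordinary procedure.

1. Make the deletion in the reporter strain and sequence across it, confirming that the coding region is intact. Recover independent isolates if you can, to guard against unrelated mutations. If homozygotes are too sick to propagate, maintain heterozygotes and genotype the progeny you score.

2. Grow the mutant and its parent side by side, with the same food and temperature. Both carry the reporter, so it is already controlled for.

3. Synchronise the animals and stage them by moults and gonad development as well as by hours. This separates a late skin fate from generally slow growth.

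4. Code the slides and score GFP around the final moult with fixed imaging settings. Record the fraction of animals expressing it, keeping seam cells and the surrounding hypodermis separate. Count any that burst or die, so that survivors do not bias the result.

5. Examine young adults for complete, gapped or absent alae. This gives you an anatomical measure of adult fate beside the reporter.

6. Run RT-qPCR on independent collections of matched late larvae. Normalise lin-41 to stable reference genes and divide the mutant value by the parental value. Report this as the change in mRNA, and treat GFP purely as a readout of cell fate.

Go ahead in this single background, and take a reproducible delay relative to the parent as evidence that the deleted region is needed for normal timing.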